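Can a purification step work well and still lose the product? When bacterial surfactants are extracted into ethyl acetate, the water may be almost completely stripped while the solvent receives far less than expected. A layer that forms between the liquids at unsuitable pH probably holds the difference, so weighing the extract understates production.

Washing seedling roots likewise removes loose bacteria, as intended, but it also tears away the thick biofilms of clumping strains. These then look like poorer colonizers than they are. In each case, an apparently successful cleanup sends some of the target to waste.

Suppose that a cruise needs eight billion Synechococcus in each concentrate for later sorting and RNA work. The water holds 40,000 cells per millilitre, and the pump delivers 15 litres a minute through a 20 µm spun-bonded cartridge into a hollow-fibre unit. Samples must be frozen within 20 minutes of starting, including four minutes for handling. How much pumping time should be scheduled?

Simple arithmetic gives 200 litres, or just over 13 minutes. However, that assumes that everything entering a cleanup stage emerges from it, whereas any retained share reduces the harvest. The cartridge occupies the position of the trapping layer or the wash. At 60% recovery, the job needs about 330 litres and 22 minutes, already beyond the deadline. Gentler handling helps with roots, but here the known remedy is a different filter.

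Cartridges rated at 20 µm, pleated or not, can yield only 55–65% of these 1 µm cells, probably because fibres intercept them. Start with 35 µm pleated polypropylene, which can give over 90%, like a 5 µm track-etched membrane. As the evidence is limited, test both at working flow, dividing total cells recovered by total cells supplied, and repeat with a full volume of natural water. If recovery is 90%, schedule about 225 litres and 15 minutes of pumping.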